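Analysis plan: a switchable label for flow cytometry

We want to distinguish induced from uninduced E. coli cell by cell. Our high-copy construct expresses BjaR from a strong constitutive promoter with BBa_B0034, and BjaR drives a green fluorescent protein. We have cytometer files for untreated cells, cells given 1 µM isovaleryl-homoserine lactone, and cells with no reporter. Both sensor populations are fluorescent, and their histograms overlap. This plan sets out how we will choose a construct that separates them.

Overlapping histograms can arise when each cell holds far more activator than it needs. Many gene copies, strong transcription and efficient translation supply enough BjaR to activate the reporter without ligand. The surplus can also dim induced cells, possibly by consuming resources, although that explanation is untested. Moving a gate or raising detector gain cannot undo either effect. Since inducer is plentiful, our main intervention will be to cut BjaR translation about a hundredfold or more.

1. We will run a bjaR knockout without inducer. If the background disappears, we will proceed. If it remains, we will address the reporter promoter or readthrough.

2. We will replace the activator's ribosome-binding site with BBa_B0033, nominally 1% as strong. The original and a still weaker version with an inefficient start codon will run alongside it. Reporter translation will stay strong throughout.

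3. We will titrate inducer for each construct and subtract reporter-free fluorescence from each population's mean. These values are already per cell, so they need no optical density correction. We will fit S = b + (a − b)c^h/(EC50^h + c^h), where c is concentration, EC50 is the half-maximal concentration and h is the Hill coefficient. Baseline b and plateau a will be reported separately, since b should fall while a may rise.

4. We will select the highest S(1 µM)/b among constructs for which EC50 × 19^(1/h) is at most 1 µM, which ensures 95% of the response. EC50 may rise severalfold to a few tens of times. We will stop weakening when that margin fails or the ratio levels off.

5. We will confirm that b is distinguishable from autofluorescence before quoting a ratio, and that the histograms separate. Any start-codon mutant recovered by sorting will be checked by mimicking it with a weak ribosome-binding site.

These expectations rest on BjaR in one strain, so our own titrations will decide.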